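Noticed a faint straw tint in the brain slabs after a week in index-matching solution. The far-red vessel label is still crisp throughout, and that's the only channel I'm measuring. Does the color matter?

No, a faint straw tint shouldn't matter for what you're measuring. Slight yellowing is common after several days in index-matching solution, usually from mild oxidation or browning reactions in the tissue or medium. It absorbs mainly violet and blue light, so far-red excitation and emission pass through almost unaffected. Crisp vessels through the full depth are the evidence that counts, and I'd go ahead and image with your usual settings.

Vessel length, branching and density should all be unaffected. If you're comparing absolute brightness between groups, keep the time in the solution similar across slabs, which is good practice whatever their color. The tint would only become a nuisance if you later added DAPI or a green label, where you might see weaker signal at depth and more background.

For slabs still waiting their turn, keep them in the dark in well-filled, tightly capped tubes. The cap matters because evaporation shifts the refractive index. Follow your medium's recommended storage temperature, since warmth speeds yellowing but some concentrated solutions crystallize in the fridge. There's no need to bleach or reclear them, and either could cost you some of a perfectly good label.

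If imaging is several weeks away and your medium is water based, you can wash the slabs back into PBS with 0.02% sodium azide and hold them at 4°C. They'll turn cloudy, then clear again after a day or so in fresh matching solution. For a wait of a few days, just leave them where they are.

I'd only change the solution if the color deepens toward brown or the deep vessels start losing contrast. In that case, allow an overnight soak in the fresh batch before imaging, because incomplete mixing can blur the picture.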